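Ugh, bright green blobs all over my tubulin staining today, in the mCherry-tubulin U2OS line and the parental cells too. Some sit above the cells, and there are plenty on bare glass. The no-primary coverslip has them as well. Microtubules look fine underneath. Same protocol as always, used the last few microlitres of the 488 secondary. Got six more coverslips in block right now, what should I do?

Those are almost certainly secondary antibody aggregates from the bottom of the tube, given that they're on bare glass and the no-primary control. Your six coverslips should be fine, and can wait in block, overnight at 4 °C if necessary.

Do the primary as usual, then use a fresh or borrowed secondary. Spin it at top speed in a cold microfuge for 10 minutes and pipette from the top. A far-red secondary also works alongside mCherry.

Try one coverslip first. If blobs persist, make fresh block and antibody diluent and pass them through a 0.22 µm filter. If you only have leftover diluted secondary, spin that and use the supernatant.

Today's blobs probably won't wash off, but clear fields are usable, and you can leave the upper slices out of projections.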